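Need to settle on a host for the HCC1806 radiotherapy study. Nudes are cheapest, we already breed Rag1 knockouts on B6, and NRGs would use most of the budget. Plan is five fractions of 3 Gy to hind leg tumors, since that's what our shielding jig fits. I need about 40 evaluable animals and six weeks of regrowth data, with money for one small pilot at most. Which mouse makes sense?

I'd use nudes. HCC1806 grows readily in them, and they have normal DNA repair, so five fractions of 3 Gy to a shielded mouse's leg should be well tolerated. Your Rag1 knockouts would tolerate it too, but the B6 background is less hospitable to human cells, partly because its SIRPα recognizes human CD47 poorly.

Start with one to two million cells in 50 µL of 1:1 PBS and Matrigel, subcutaneously in the outer thigh of females aged six to eight weeks. Allow about 48 to 50 mice for 40 evaluable, and randomize at around 100 mm³.

Spend the pilot on eight to ten nudes, irradiating half in your jig. That checks take, skin reaction and whether this dose gives measurable regrowth within six weeks. HCC1806 grows fast and can ulcerate, so measure three times a week and agree on size, skin and mobility endpoints beforehand. Controls will probably reach them well before six weeks, which makes time to tripling a better readout than final volume.

NRGs are the fallback if take is poor. Your Rag1s merit a few pilot places only if you have surplus animals. Avoid substituting NSGs or other scid strains, whose repair defect makes normal tissue radiosensitive. Before injecting, put a mouse in the jig and mark the site so the tumor will sit well inside the field.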